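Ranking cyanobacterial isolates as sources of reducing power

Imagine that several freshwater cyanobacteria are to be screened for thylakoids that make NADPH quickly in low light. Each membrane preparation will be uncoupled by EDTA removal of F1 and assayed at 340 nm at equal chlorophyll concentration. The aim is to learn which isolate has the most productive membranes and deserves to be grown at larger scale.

Return phycobilisomes to the stripped membranes before ranking them. Following treatment with 10 mM EDTA and two washes in buffer containing 10 mM MgCl₂, combine 5 µg chlorophyll with purified phycobilisomes carrying 18 µg phycocyanin and 9 µg allophycocyanin in every milliliter. Let them bind for 20 minutes in a dark place at room temperature, then sediment the membranes and pour off the excess.

Matching chlorophyll does not match light capture, because these antennae use other pigments and come off during preparation. A direct screen may therefore reward antenna retention more than capacity. The effect is established for Synechocystis PCC6803 at 50 µmol photons m⁻² s⁻¹, where stripping improves NADPH formation by roughly one third and reconstitution then multiplies that rate by about two.

For other isolates, these amounts are a starting recipe, and the twofold factor cannot serve as a correction. Check each against its own unstripped, reconstituted membranes with 5 µM FCCP, a rate that stripped, reconstituted Synechocystis nearly equals. Scale up the isolate whose stripped membranes perform best after reconstitution.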